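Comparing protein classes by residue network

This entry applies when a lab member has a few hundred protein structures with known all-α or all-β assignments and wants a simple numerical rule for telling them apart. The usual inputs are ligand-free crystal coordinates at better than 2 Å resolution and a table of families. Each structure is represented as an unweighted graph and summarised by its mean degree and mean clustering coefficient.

Test a series of contact cutoffs before accepting or rejecting these summaries.

1. Construct Cα graphs over 5.0–8.5 Å, preserving sequence neighbours. Conventional values of 7 Å upward mask the difference by creating triangles in both classes.
2. Sample every 0.1 Å below 6 Å, because separation appears near 5.5 Å and collapses by 5.0 Å.
3. Compute 2 × edges/residues and the mean of 2t/[d(d−1)], where t counts edges among a residue's d neighbours. These capture contact density and triangle formation.
4. Select the cutoff by logistic regression on training families, then assess each class on others, since reusing data inflates accuracy. Record the successful range to show how fragile the choice is.
5. For greater tolerance, use complete heavy atoms and link only consecutive residues, hydrogen-bond partners (3.8 Å), hydrophobic side-chain carbons (5.0 Å), oppositely charged side-chain nitrogens and oxygens (6.0 Å) and disulfide sulfurs (2.2 Å). Adjust the hydrogen-bond limit first, as it matters most and works from about 3.4 to 5.0 Å.
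6. Exclude α+β and α/β proteins, because they overlap both groups.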